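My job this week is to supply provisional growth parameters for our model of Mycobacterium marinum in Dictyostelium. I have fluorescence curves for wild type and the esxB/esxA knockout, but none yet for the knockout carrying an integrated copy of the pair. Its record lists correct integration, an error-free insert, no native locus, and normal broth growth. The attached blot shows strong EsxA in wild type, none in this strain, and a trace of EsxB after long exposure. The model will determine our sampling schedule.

I could scale growth by band intensity, but that would assign this strain the knockout's parameters. It assumes that growth falls in step with protein, whereas very little EsxA appears to support nearly full intracellular growth. I could miss by almost the entire distance between my two curves and schedule sampling around the wrong one.

I will therefore enter the wild-type parameters. The genotype justifies keeping the strain, and the EsxB trace indirectly suggests some EsxA production because the genes are coexpressed. Expression in broth may also differ from expression inside amoebae.

I must label the entry as an assumption, since direct evidence is sparse and the minimum EsxA requirement is unknown. To check it, I will request at least three independent infections with all three strains at similar starting loads, followed for 72 hours at 25°C. Endpoint fold changes will give me (complement − knockout)/(wild type − knockout), with uncertainty taken from variation between experiments. My working value is near one. I will leave secretion parameters unassigned, because growth cannot establish them.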